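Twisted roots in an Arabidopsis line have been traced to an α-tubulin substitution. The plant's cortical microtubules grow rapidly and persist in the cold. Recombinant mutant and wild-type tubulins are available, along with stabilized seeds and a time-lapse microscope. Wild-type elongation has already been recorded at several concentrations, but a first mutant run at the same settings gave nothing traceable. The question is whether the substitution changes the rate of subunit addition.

Begin by diluting the pure mutant from the wild-type range to far below it. The reason follows from how a seed grows.

Subunits arrive at a tip in proportion to free tubulin concentration and leave at a roughly constant rate. Growth rate is therefore v = kC − b, with k reflecting the apparent on-rate. Using the loaded concentration for C assumes that nearly all tubulin stays free. Too much tubulin breaks that assumption by assembling in solution, while too little fails to extend seeds. A mutation favoring assembly can lower both limits, so matching the wild-type loading may miss its window altogether.

1. Confirm the lowest concentration, L, at which wild type grows. Determine it for this plant protein and buffer.
2. Test pure mutant through the wild-type window and onward, for example at L/2, L/3 and L/5. Collect rates at several concentrations wherever growth is clean.
3. Fit each protein separately. Since the slope of a line is the same everywhere along it, the ratio of slopes compares apparent on-rates without requiring overlap. The apparent critical concentration, b/k, is a long extrapolation and should not guide loading.
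4. If no mutant concentration works, prepare 1:1 blends and pure wild type at matched totals T. Wild type must grow at T but not at T/2, so choose totals within its window and below 2L.
5. Run wild type alone at half the highest total. An inert mutant would leave a blend behaving like its wild-type half, so growing blends beside a bare control show that the mutant contributes.
6. Repeat independently, then compare slopes and, where possible, rates at matched totals.

Nothing in this reasoning makes rate linear in mutant fraction, so blend kinetics belong to the blend. Blending also rests on narrow evidence from yeast, making step 5 essential here. If it fails too, a smaller mutant fraction is reasonable but untested.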